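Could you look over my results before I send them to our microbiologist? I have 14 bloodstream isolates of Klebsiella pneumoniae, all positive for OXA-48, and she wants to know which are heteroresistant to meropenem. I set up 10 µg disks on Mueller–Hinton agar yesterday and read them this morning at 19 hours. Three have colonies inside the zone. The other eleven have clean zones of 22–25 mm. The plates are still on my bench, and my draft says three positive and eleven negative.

Reporting eleven negatives would probably undercount your positives. In OXA-48-like producers, surviving cells can grow so slowly that their colonies are invisible at 20 hours and evident by 40, even inside a susceptible-sized zone. For now, you have three provisional positives and eleven undetermined isolates.

1. Photograph the plates and record the colony counts. Keep today's diameters as the only ones used for susceptibility categories.
2. Return the same plates to 37 °C straight away, together with your susceptible control. If you ran no control, start again with one.
3. Read them at 40 hours of total incubation. Compare each zone with its photograph, because there may be only a few new colonies.
4. Check the control. A zone that is still clear argues against meropenem decay alone explaining late growth. If it contains growth, repeat the run.
5. If possible, set up plates pairing meropenem with a disk of 10 µg meropenem plus 5 µg avibactam, also for 40 hours. Colonies around meropenem alone suggest dependence on an avibactam-sensitive enzyme such as OXA-48. Judge by colonies, since the diameters may barely differ.
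6. Call an isolate positive if discrete colonies, confirmed as K. pneumoniae, appear at either reading. Call it screen-negative only if the zone is clear at 40 hours.

Tell your microbiologist the incubation time and when colonies appeared, and list OXA-48 status separately. The screen may miss subpopulations rarer than about one in 100,000 cells, so a clear zone neither excludes heteroresistance nor predicts successful treatment.

The best duration is not established, and local destruction of meropenem by the enzyme could contribute to late growth. For a firm answer, compare the colonies' minimum inhibitory concentrations with the parent's and perform population analysis profiling. Do this promptly, since resistance can fade on drug-free medium.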